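Southern blots and sequencing are used to confirm that a mutant mouse gene has replaced the normal one. Both can pass a chromosome that carries the two versions side by side. They inspect only local structure, and any normal sequence they find is credited to the animal's other chromosome.

Likewise, biologists identifying lake bacteria often compare several ways of building an evolutionary tree. When all start from one slightly faulty sequence alignment, all may favour the wrong genus. In each case, the confirming test rests on the very assumption that undermines the first, and so adds confidence without adding much evidence.

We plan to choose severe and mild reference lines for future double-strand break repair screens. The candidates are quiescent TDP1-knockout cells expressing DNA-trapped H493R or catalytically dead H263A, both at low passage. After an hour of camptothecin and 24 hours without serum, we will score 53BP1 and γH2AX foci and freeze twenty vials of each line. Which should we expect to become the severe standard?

Both scores assume that every line advertises its breaks equally well. That assumption is our shared alignment, and an unmarked break, like the extra gene copy, would slip past both checks.

Expect foci to nominate H493R. However, H263A loses most of its foci while keeping more breaks, so we could bank our standards the wrong way round. Impaired signalling is only a proposed explanation, and the order rests on one background with unequal mutant expression. Assign standards by physical breakage in our own stocks.

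1. Run neutral comets on both candidates, wild type and empty vector, however well their foci clear.
2. Start at 25 µM camptothecin, sampling untreated cells, washout and 24 hours, with vehicle controls.
3. After lysis, electrophorese in cold 300 mM sodium acetate, 100 mM Tris, pH 8.3, at 0.5 V/cm for one hour.
4. Label the standards by treated minus control tail moment at 24 hours, from at least three independent experiments.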